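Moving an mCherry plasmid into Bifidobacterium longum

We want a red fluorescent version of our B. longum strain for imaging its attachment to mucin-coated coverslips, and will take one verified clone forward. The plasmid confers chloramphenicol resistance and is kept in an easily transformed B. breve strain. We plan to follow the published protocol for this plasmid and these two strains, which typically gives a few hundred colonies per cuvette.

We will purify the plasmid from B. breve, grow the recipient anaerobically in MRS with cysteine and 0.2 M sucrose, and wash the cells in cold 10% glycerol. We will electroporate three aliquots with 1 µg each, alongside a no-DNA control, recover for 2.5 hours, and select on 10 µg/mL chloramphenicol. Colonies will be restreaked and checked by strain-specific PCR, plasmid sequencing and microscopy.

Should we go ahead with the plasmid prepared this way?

The main reason plasmid source matters in bifidobacteria is restriction. DNA from B. breve carries that host's methylation pattern, and a B. longum recipient may cut sites that are left unprotected. These systems vary a lot between strains, so success with some other B. longum would tell you little. But your protocol covers this plasmid, this donor and this recipient, and it typically gives a few hundred colonies per cuvette. Whatever restriction occurs is already included in that yield, and I see no reason to add a methylation step or change hosts.

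You also need only one good clone. Even if your efficiency were tenfold lower than usual, three cuvettes should give you dozens of candidates. A bottleneck that would matter for a library is harmless here.

The ways of picking a wrong colony are covered too. The no-DNA control will show whether untransformed cells get through the chloramphenicol. Live B. breve is unlikely to survive plasmid purification, and restreaking followed by strain-specific PCR should catch any cross-contamination. Sequencing will reveal a deletion or rearrangement in the plasmid.

The one place I can see a good clone misleading you is the microscope. You grow these cells anaerobically, but mCherry needs oxygen to form its chromophore. Cells taken straight from the culture may contain plenty of protein and still look dark, and acid accumulated in MRS won't help. Ordinary handling on the bench may provide enough air, but that depends on timing, so brightness could vary between samples for reasons unrelated to the plasmid. Washing the cells into neutral buffer and giving them about an hour in air before judging fluorescence should deal with it. If the attachment assay is anaerobic, the same exposure can come after binding and washing.

So yes, go ahead with the plasmid purified from B. breve and follow the protocol as planned. I would be quite surprised if you didn't get a usable clone.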